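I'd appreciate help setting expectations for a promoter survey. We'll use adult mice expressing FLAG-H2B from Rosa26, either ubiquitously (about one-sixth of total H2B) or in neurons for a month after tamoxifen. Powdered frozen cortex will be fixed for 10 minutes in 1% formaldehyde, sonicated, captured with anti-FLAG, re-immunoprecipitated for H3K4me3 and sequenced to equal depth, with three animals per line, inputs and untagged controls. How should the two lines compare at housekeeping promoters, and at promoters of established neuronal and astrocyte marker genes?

Let's start with what survives both captures: chromatin fragments carrying FLAG-H2B and H3K4me3. In the ubiquitous line, we sample promoters from all cortical cell types, while in the induced line we sample neurons.

Could uneven incorporation distort that? Neurons don't divide, so new H2B enters by exchange, and quiet chromatin may remain underlabelled. To upset our comparison, though, active neuronal promoters would have to stay poorly labelled after a month. H2B exchanges readily at active promoters, and those are what our second antibody selects. We might see modest differences in peak height, but a reversed pattern is unlikely.

We should also remember that equal depth gives us relative shares of each library, so lower recovery from the neuronal line won't itself lower every peak, provided library complexity is adequate.

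We therefore expect strong, broadly similar housekeeping peaks in both lines. Neuronal promoters such as Snap25 and Syt1 should appear in both but be stronger in the neuronal line, perhaps roughly twofold or less, because neurons already supply much of cortical chromatin. Astrocyte promoters such as Aqp4 and Gfap should show signal in the ubiquitous line and fall toward background in the neuronal line. Untagged controls should yield very little.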